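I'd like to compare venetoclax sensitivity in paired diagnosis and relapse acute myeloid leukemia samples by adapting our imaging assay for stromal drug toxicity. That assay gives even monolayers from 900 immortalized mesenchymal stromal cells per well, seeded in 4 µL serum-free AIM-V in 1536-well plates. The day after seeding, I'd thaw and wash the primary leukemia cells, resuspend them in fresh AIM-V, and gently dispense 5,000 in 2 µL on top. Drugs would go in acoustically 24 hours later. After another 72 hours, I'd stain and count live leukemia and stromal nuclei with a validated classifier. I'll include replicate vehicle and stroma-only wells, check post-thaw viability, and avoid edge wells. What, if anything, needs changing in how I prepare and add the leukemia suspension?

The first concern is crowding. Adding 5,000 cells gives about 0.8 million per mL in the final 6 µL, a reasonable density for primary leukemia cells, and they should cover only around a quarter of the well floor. The harder question is whether the stroma behaves the same once those cells are on it. It has been validated only alone, and a day-old layer without serum may have little adhesion to spare. Retraction would gather both cell types into piles that cannot be counted. Low stromal counts would flag this, but only after the patient material had been spent, so prevention is worth some effort.

The plan itself reveals neither the likelihood nor the remedy, both of which are empirical. Primary leukemia cells delivered in fresh serum-free medium do sometimes detach their feeders, unpredictably enough that two aliquots from one patient can differ. Delivery in stroma-conditioned medium tends to keep the layer flat, for reasons not yet understood, although the supporting evidence is limited.

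I would therefore resuspend the washed cells in AIM-V that has spent three days on a separate culture of the same stromal line, freshly collected and centrifuged. Adding 2 µL to the untouched 4 µL makes it one third of the final volume, with cell numbers and timing unchanged. I would use it for all samples, even after a clean pilot, and examine vehicle cocultures for gaps and aggregates before trusting any difference between diagnosis and relapse.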